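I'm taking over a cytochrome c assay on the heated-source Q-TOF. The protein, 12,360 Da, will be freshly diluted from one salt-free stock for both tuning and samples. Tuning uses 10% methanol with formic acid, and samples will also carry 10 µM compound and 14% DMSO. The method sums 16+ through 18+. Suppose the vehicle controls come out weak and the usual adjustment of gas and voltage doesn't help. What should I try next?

A degraded stock would be the obvious suspect, but the same fresh dilution supplies the tuning solution, so it couldn't explain weakness in the samples alone.

What does separate them is an ingredient, and the method looks at only three peaks. When the medium shifts a distribution, a fixed window loses counts even if plenty of ions are being made. Optimising on that window won't reveal where they went.

Here DMSO could be moving cytochrome c to charges below 16+. I would call that suppression, and waste protein by raising its concentration.

DMSO's low volatility is no promise of extra charge. Between about 5% and 15% it can lower the charge of an acid-unfolded protein, by two or three at the top of that range, perhaps through compaction. Other labs get mixed results, so I need to see it for myself.

Next, then, I'll record the whole envelope of a 14% vehicle control at the final source settings. A shift should show lower states gaining, whereas plain suppression should weaken them too. A DMSO-free average near 16 would become about 14, suggesting 15+, 14+ and 13+, at m/z 825.0, 883.9 and 951.8. I'll adopt whichever adjacent three actually give the largest sum and contain the tallest peak. Then I'll flush the line and rerun the tuning solution to look for carryover.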